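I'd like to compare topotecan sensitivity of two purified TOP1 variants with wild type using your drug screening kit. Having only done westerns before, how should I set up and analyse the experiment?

I'd compare them in a plasmid cleavage assay, which measures topotecan trapping TOP1 on nicked DNA. I'm assuming your kit supplies supercoiled plasmid, buffer, SDS and proteinase K, so follow its manual where amounts differ.

First check that the variants are active, because a weak enzyme can look resistant. Match protein concentrations on a Coomassie gel, then incubate twofold dilutions with about 250 ng of plasmid in 20 µl for 30 minutes at 37°C. Run these on 1% agarose without ethidium and stain afterwards. Note the least enzyme that fully relaxes the DNA.

Cleavage needs more enzyme than relaxation, so titrate wild type with 10 µM topotecan until roughly 30% of the plasmid is nicked. Use that protein amount for all three, with 0, 0.01, 0.03, 0.1, 0.3, 1, 3, 10, 30 and 100 µM drug. If activities differ severalfold, also compare at matched activity. Keep solvent constant, with DMSO at 1% or less, and include DNA alone and top dose without enzyme. Add enzyme last, incubate for 30 minutes, then add SDS to 1% while the tubes are still warm, since the complexes reverse readily. Digest with 50 µg/ml proteinase K for 30 minutes.

Run these samples with 0.5 µg/ml ethidium bromide in both gel and buffer, which separates the slow nicked band from closed circles. Do three independent repeats, with wild type on every gel.

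Quantify unsaturated images in ImageJ as you would a western. Calculate nicked DNA as a percentage of each lane, subtract that enzyme's no-drug value, and fit against log concentration without scaling each curve to its own maximum. Report both EC50 and maximum cleavage relative to wild type, and call a variant sensitive only if both are preserved. EC50 is just the midpoint of that enzyme's own curve, so it can look normal or even low when very little DNA is nicked. Without a plateau, compare cleavage at a fixed dose. If nicking is too faint even with wild type, inhibition of relaxation is a less direct fallback, though normal inhibition doesn't prove normal trapping.

Practise with wild type first, and keep topotecan in dark, frozen aliquots, diluting just before use because it loses activity at neutral pH.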